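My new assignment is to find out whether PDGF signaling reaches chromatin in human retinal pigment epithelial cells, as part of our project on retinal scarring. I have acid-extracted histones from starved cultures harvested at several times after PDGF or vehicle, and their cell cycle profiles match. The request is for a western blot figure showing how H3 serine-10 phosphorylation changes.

My main probe should recognize H3K9me2S10ph. Growth factors can raise phosphorylation on tails dimethylated at lysine 9, where many ordinary H3S10ph antibodies cannot bind, leaving a misleadingly flat blot. I will confirm that the probe binds the doubly modified peptide but neither single modification nor unmodified peptide. Then I will blot for the dual mark and conventional H3S10ph side by side, divide each by total H3, and express each relative to its vehicle mean. Evidence varies across labs, and retinal cells might also gain S10ph alone, so I will check both.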